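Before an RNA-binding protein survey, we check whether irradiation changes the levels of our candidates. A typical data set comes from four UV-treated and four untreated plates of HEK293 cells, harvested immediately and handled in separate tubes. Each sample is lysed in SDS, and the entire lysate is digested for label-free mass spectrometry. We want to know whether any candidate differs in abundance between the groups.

Free protein accumulates at a Trizol interphase more readily when crosslinked complexes are present. Interphase comparisons therefore need isotope-labeled cells pooled before extraction, and binding claims need an RNase-dependent gel shift. These lysates, however, are digested whole. No interphase is collected, so that bias cannot arise and the ordinary comparison is appropriate.

1. Inject equal peptide amounts in randomized order, so that loading and instrument drift do not track treatment.

2. Log-transform and normalize the intensities, then inspect replicate agreement and missing values to catch failed preparations.

3. Compare the groups with a moderated t-test and control the false discovery rate, because many proteins are being tested. The separately handled untreated plates are valid controls, and no pooling is required.

4. Check that several peptides support each change, since UV can modify individual peptides without altering the amount of protein.

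5. Report fold changes with confidence intervals, so readers can see how large a difference remains plausible. Interpret them as abundance measurements, which need no RNase validation.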